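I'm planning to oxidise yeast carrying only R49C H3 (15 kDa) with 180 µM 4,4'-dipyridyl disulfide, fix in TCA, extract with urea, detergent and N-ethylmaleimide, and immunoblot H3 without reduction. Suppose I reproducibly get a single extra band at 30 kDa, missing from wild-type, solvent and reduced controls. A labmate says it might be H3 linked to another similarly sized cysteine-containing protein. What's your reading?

Let's draw what the controls establish. The band needs the engineered cysteine, needs oxidant and disappears on reduction, so we have H3 in a disulfide. Both a homodimer and your labmate's heterodimer would behave that way, so we need to weigh the possible partners.

Dipyridyl disulfide activates accessible thiols throughout the cell, and an activated H3 cysteine can react with any thiol that reaches it. Glutathione or a remaining thiopyridyl group would add too little mass to move H3 out of the monomer region. To give our band, a partner must be about 15 kDa, sit close to residue 49 and outcompete everything else. The obvious neighbours of that size are H2A, H2B and H4, but in budding yeast these have no cysteines, and neither does native H3. A small protein such as thioredoxin is conceivable, but indiscriminate coupling should give several bands or a smear. One reproducible band at twice the monomer mass fits the abundant mutant H3 much better.

Now we can ask whether the workup makes the link. TCA precipitates proteins together, but it also protonates thiols and largely stops exchange. Urea and detergent expose cysteines and would permit scrambling as the pH rises, but N-ethylmaleimide is there to cap them, and it doesn't bridge proteins. Any substantial scrambling should again give multiple partners. Urea can carbamylate lysines if heated, but that wouldn't produce a reducible doubling in mass, and the solvent has its own control.

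So we read the band as a disulfide-linked H3-H3 dimer, with the heterodimer an unlikely alternative, and go ahead as planned. If we ever needed formal proof, coexpressing tagged and untagged R49C H3 should give three dimer bands, including an intermediate one containing both forms.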